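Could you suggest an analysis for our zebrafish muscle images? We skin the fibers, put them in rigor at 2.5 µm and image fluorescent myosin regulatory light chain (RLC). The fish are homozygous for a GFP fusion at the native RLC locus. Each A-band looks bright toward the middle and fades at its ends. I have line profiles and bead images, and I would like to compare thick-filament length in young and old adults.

The standard approach is to fit a uniformly labeled filament blurred by the microscope, and its weakness is that uneven labeling can distort the fitted length. That becomes a concern when RLC is partly exchanged into rigor muscle, where incoming protein tends to favor sites outside overlap, probably because they are easier to reach. Your fish make the tagged RLC themselves. It was in place before skinning or rigor, so that entry bias does not apply and the standard fit is appropriate.

Estimate the point spread function from your beads. Model each thick filament as two equally labeled arms separated by a bare zone, convolve this with the point spread function, and fit position, length, amplitude and background. Blur alone will soften the ends and can hide the central gap. Average the lengths within each fish, then compare ages using fish as the replicates.

Even for rigor exchange, labs disagree about the bias, so let your own residuals confirm the model. Nothing in your protocol calls for separate zonal densities.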